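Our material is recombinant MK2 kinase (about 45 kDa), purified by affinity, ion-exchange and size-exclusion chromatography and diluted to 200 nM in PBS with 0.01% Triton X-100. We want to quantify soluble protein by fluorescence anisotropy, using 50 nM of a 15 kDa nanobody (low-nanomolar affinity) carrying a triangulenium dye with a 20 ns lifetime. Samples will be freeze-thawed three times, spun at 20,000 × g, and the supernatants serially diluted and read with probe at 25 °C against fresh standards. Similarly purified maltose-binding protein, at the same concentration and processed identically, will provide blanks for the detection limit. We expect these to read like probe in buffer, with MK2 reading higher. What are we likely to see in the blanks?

Anisotropy rises when the dye tumbles more slowly. A 15 kDa nanobody has a rotational correlation time of roughly 6 ns, increasing to about 25 ns in a 60 kDa complex. With a 20 ns lifetime, the Perrin equation gives about 23% and 56% of the limiting anisotropy, respectively, although local dye motion will lower both. MK2 should therefore be readily detected, and a raised blank would require something else to slow the probe or add polarized light.

Maltose-binding protein at 200 nM is only about 8 µg/mL, far too little to change viscosity. It lacks the target epitope, and even a nonspecific interaction with a dissociation constant of 100 µM would bind only about 0.2% of the probe.

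Freeze-thawing could produce aggregates that scatter light or adsorb probe. However, the spin removes large particles, and small survivors from so little protein should scatter negligibly against 50 nM dye. Host material such as membrane vesicles could escape the spin, but three chromatographic steps, including size exclusion, followed by dilution leave little scope for carry-over.

Detergent micelles could slow the probe if they bound its dye. Triton X-100 at 0.01% is about 0.16 mM, somewhat below its critical micelle concentration of roughly 0.2 to 0.3 mM. Any micelles formed as freezing concentrates the solution should disperse on thawing. The same detergent is also present in the buffer, so any residual interaction belongs to the probe's baseline. Reading everything at 25 °C removes temperature as a source of difference.

None of these mechanisms predicts an appreciable offset. The blanks should read like probe in the same buffer, within measurement noise and without a trend on dilution, while MK2 reads higher according to the amount of soluble, binding-competent protein. The assay can proceed as planned.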